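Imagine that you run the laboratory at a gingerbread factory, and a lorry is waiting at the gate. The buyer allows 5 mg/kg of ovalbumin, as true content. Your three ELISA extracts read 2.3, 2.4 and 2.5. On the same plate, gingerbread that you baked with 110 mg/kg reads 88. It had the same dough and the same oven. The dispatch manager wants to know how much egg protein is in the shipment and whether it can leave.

Most of you will divide 2.4 by 0.8, get 3, and wave the lorry off. But you matched everything except concentration. Egg recovery from a baked product can be around 80% at a hundred mg/kg and only around 40% at five. Your gingerbread could contain 6. Those lovely triplicates cannot tell you, since all three would be equally biased.

Ask what recovery would make the shipment fail. Reading divided by limit gives 48%. Anything lower fails, and lower is plausible, so the lorry waits.

Now, the evidence for this decline is slim, and its cause is unknown. You certify from your own bakes. Work a diluted egg premix into dough to give 2.5, 5, 10 and 25 mg/kg in the finished gingerbread, and include a blank. Extract each several times with your sample. Find the two references whose readings enclose yours. If yours lies a third of the way between their readings, its content lies a third of the way between their contents. Finally, bake a fresh reference at 5, and release only if your sample reads beneath it by more than the measurement uncertainty.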